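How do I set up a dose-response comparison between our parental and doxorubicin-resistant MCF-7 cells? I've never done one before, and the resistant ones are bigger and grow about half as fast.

Run both lines side by side in 96-well plates with a 72-hour doxorubicin treatment, and include a plate measured at the time of dosing. That day-zero reading lets you correct for growth rate, which matters because slower cells can look resistant simply by dividing less during the assay.

- Grow the resistant cells without maintenance doxorubicin for about a week beforehand, so that residual drug doesn't distort the curve.
- Pilot 1,000 to 8,000 cells per well for each line. Choose densities that keep controls growing and below about 80% confluence at the end. If the resistant cells don't manage about two doublings, extend their treatment to five or six days.
- Seed in 100 µl, fill the outer wells with PBS to limit evaporation, and dose the next day by adding 100 µl of drug at twice the final concentration.
- Use nine or ten threefold dilutions in triplicate, starting at 10 µM for parental cells and 100 µM for resistant ones. Include matched vehicle and cell-free blanks, and protect the drug from light.
- Count Hoechst-stained nuclei if you have an imager, since cell size won't bias the count. Otherwise, sulforhodamine B is cheap and reliable, and CellTiter-Glo is quicker. Both give more signal from bigger cells, so normalise each line to its own controls and check a few doses by counting. Avoid resazurin if you can, as doxorubicin's fluorescence can interfere.

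Fit a four-parameter curve against log concentration for each of three independent experiments. Report the IC50s and their ratio as fold resistance, and compare the lines using log IC50 values. Alongside that, use the day-zero, treated and vehicle readings to calculate GR50, the concentration that halves growth rate, which the free online GRcalculator will do. If the gap persists in GR50, slow growth doesn't explain it.

Treat the first run as range-finding. If the resistant cells never reach 50% inhibition, report the IC50 as above your top dose rather than extrapolating.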